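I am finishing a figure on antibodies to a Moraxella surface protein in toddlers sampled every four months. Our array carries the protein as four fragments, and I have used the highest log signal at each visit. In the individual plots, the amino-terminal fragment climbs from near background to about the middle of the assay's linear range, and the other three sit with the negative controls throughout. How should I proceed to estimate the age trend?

Your only reactive fragment is itself rising, with room left below the ceiling. A maximum misleads when the leading fragment stays high and flat while others change underneath, and that is when averaging all the log signals helps. Your other three fragments are silent, so nothing is being hidden. Averaging them in would merely shrink the rise to a quarter of its size. Keep your present score, fit it against age with allowance for repeated measurements of each toddler, and state in the legend that the binding is to the amino-terminal fragment.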